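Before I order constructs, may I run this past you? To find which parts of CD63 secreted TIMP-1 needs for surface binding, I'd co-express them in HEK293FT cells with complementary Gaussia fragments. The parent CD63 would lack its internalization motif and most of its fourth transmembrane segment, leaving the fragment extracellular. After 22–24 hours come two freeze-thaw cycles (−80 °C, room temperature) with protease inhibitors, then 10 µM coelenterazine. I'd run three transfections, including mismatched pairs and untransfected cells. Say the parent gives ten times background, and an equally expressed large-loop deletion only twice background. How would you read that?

Split Gaussia gives light when two partners hold its fragments close enough to rebuild the enzyme. TIMP-1 travels through the lumen of the secretory pathway, and CD63's loops face that same lumen before they face the outside of the cell. With your truncation, the fragment on CD63 sits on that side too. Freeze-thawing then breaks the cells open but, without detergent, leaves CD63 in membrane pieces. So you'll be counting complexes from the surface, from the ER and Golgi, and perhaps some formed after lysis.

Could that mixing mislead you about which part is needed? It would have to create an association through a part of CD63 that TIMP-1 couldn't normally reach, or favour the parent for reasons unrelated to binding. But the large loop is exactly what TIMP-1 would meet on an intact cell, and both constructs get the same treatment at the same expression level. Lysis also dilutes the contents, which works against chance encounters, and your mismatched pairs will show how much light those produce. If anything, opening the cells gives a poorly trafficked deletion more opportunity to meet TIMP-1, so it wouldn't explain the signal disappearing. The assay doesn't say what share of the complexes was at the surface, but you don't need that share to map the region.

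Now for the numbers. Subtracting background leaves nine units for the parent and one for the deletion, so roughly 90% of the signal is lost. With that consistent across the three transfections and the mismatched pairs near background, I'd read it as the large extracellular loop being needed for most of the association with TIMP-1. I wouldn't make much of the remaining twofold signal unless it clearly exceeds the mismatched pairs.

I'd go ahead and order them, and the large loop would then be the place for finer substitutions.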